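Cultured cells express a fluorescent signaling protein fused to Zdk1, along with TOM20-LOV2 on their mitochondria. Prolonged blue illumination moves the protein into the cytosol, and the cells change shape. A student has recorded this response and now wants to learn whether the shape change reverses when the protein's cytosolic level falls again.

Question 1. Most people would first switch off the light, wait three minutes and score cell shape. Why might this mislead?

Answer. It treats LOV2 reversion, which takes tens of seconds, as equivalent to removing the protein. Removal also depends on mobile cargo meeting accessible anchors. Plain TOM20-LOV2 tends to aggregate, so the cytosolic level may drop only partly or remain high, even after efficient release. Continued signaling would then look like an irreversible response.

Question 2. How should the student design the experiment?

Answer. She should pilot the intended exposure and keep her anchor if recapture is complete. The evidence covers just one cargo in one cell line, and other cargoes or short pulses can reverse quickly.

Otherwise, she should insert moxBFP, with coiled-coil linkers on both sides, between TOM20 and LOV2. Its excitation activates LOV2, so that channel comes last. Even with this construct, she should plan on only about half the cells recovering and record at least twice as many as she needs.

A starting schedule is 30 minutes at about 3 µW near 427 nm, followed by three downward steps across 10 minutes and then 33 minutes in darkness. The power needs calibrating against release on her own instrument.

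Question 3. Which cells can answer her biological question?

Answer. Only those with demonstrated recapture can do so. She should measure minimum epifluorescence in a region lacking dense mitochondria and the nucleus, as TIRF intensities may vary too much to pool across experiments. After bleach correction, each cell receives a score:

R = (F_lit − F_end)/(F_lit − F_base)

Here F_base precedes illumination, F_lit is taken at full release and F_end follows darkness. One means complete recovery, and zero means none. She should confirm that cargo is back on mitochondria, look for aggregates, and let both rate and plateau vary in any decay fit. She can then score shape in the recovering cells and state how many were excluded. An overall average would hide the split between cells that recaptured and cells that did not.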